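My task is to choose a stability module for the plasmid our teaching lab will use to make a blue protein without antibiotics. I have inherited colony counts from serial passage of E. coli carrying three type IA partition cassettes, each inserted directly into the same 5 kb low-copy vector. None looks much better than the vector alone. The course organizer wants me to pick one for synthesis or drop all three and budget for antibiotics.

I cannot reject any of them yet. ParB spreading from parS may be silencing backbone genes and hiding good partition activity. I will reclone each cassette between symmetric, high-affinity lac operators, leave replication and marker genes outside, and put lacIq on the backbone. That gene is crucial, because operators need abundant LacI to become roadblocks. Then I will remeasure retention without inducer and choose by the improvement over matched empty vector. Support for this remedy is limited, so I will include versions lacking lacIq to see whether it matters here.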